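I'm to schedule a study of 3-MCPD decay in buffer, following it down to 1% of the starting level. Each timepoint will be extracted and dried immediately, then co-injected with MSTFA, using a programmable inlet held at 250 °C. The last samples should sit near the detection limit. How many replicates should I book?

Continued decay in the queue would be the usual worry, but immediate extraction removes the buffer.

What bothers me is a reaction run at the top setting with nothing milder for comparison. Overdriving often lets losses outgrow gains. Extra crosslinker can make a polymer soften sooner, probably by capping the sites it should connect.

My excess is heat, which probably clears MSTFA from the liner prematurely. I could lose the curve's tail, and replicating nondetects wouldn't recover it.

So the pilot comes first. Response can peak near 100 °C, below the reagent's boiling point, at about one-third yield. Starting at 60 °C and climbing 2 °C/s to 250 °C, with two minutes splitless, can reach about half. Other labs' results vary, so I'll compare both with 250 °C, four injections each, by raw area. Then I'll set replicate numbers from the winner's scatter at the 1% level.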